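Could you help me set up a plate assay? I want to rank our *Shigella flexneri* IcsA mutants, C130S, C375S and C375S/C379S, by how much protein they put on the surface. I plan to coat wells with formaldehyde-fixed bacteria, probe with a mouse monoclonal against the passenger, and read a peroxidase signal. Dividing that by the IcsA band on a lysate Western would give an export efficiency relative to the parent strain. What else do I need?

You need a measure of export that does not depend on your monoclonal binding whole cells. Serine at C375, C379 or both leaves IcsA exported and normal on Westerns, yet wipes out immunofluorescence of fixed *S. flexneri* with at least one polyclonal. Whether a monoclonal ELISA behaves likewise is unknown, but if it does, your ratio will report a defect that isn't there.

1. Run the plate, leaving low wells unclassified.
2. Suspend those mutants and their parent at 10^9 cells/mL in PBS. Incubate at 37°C with or without proteinase K at 20 µg/mL.
3. Add one volume of SDS sample buffer and heat at once for 15 minutes at 100°C.
4. Blot for IcsA and a protease-sensitive periplasmic marker. Tune digestion so that the parent's passenger disappears and the marker persists in all strains.
5. Blot filtered, precipitated medium for cleaved passenger.

Reserve "export-defective" for a passenger that is not shed and is digested only after permeabilization. If a mutant digests like the parent and sheds, list it as exported and drop its ELISA ratio from the ranking.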